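Yeast researchers use an antibody against an acetyl mark to detect new histones arriving at a repaired DNA break. The histones arrive, yet the trace can stay flat, probably because enzymes remove the mark almost as it appears. Inhibit those enzymes and a brief rise emerges.

Think of a basin with its drain open. The water level alone cannot tell you how hard the tap is running. Now try a bacterial example.

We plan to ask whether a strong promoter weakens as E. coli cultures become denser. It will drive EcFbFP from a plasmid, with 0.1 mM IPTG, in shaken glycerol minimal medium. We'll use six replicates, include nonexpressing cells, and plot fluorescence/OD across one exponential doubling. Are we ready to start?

Once again we would be watching the level to learn about the tap, with the drain unmeasured. Histone delivery becomes reporter synthesis, and erasure of the mark becomes destruction of the reporter. We could announce density-dependent repression of a perfectly steady promoter.

Indeed, strongly expressed EcFbFP loses fluorescence per cell mass in minimal medium, most noticeably on glycerol. Degradation accounts for part of that. Flavin may also run short, so blocking removal, as in yeast, might not suffice. We should instead choose iLOV, which behaves better in these cells, and put YFP behind the same promoter in the same vector and host. Grow both with oxygen in our glycerol medium, subtract the nonexpressing background, and say that the promoter weakens only if both reporters say so.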